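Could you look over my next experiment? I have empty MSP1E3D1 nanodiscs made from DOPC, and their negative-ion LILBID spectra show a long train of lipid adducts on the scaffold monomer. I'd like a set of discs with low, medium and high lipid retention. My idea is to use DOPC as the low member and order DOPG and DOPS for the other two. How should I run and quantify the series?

Those three will probably give you the same count three times. With dioleoyl chains, a negative charge or extra hydrogen bonding brings no added retention, so DOPC is already your high member.

Order dimyristoyl PG instead. On your present scaffold it should retain somewhat more than half as much, providing the middle level. In 8 nm discs it should lose several more lipids, providing the low one. Dimyristoyl PC is no substitute, because PC barely responds to that chain change.

First make sure every batch is homogeneous by size exclusion, and watch for scaffold trimers or tetramers in the spectra. Stay in negative-ion mode, using 50 mM ammonium acetate near pH 7. Turn the laser up until monomer adducts resolve, then lock the energy.

Convert to mass, subtract the matching bare scaffold's full width at half maximum from that of the loaded monomer, and divide by the lipid mass. This count reflects spread, whereas centroid shift divided by lipid mass gives the mean. Cross-check against individual adducts, and run replicates before believing gaps of one or two lipids, since these expectations are not well tested across instruments.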